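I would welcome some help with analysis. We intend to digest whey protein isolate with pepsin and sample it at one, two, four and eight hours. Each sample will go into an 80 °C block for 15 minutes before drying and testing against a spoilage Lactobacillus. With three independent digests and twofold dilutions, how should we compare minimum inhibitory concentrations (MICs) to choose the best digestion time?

Your comparison assumes that samples of differing composition come through the same heating equally well. But biological structures vary in their tolerance, so heating tilts a mixture towards its most resilient members. Mosquito researchers face this when they feed heat-treated plasma: it still makes a meal, but no longer triggers some real responses to blood.

Your samples are the plasma in this picture. If early ones depend on large, fragile fragments, the block could penalise them most, and you would choose the wrong time. No statistical model could reveal that from heated samples alone.

For whey isolate I can only suspect this. With lactoferrin, however, a heat stop can give about twentyfold less antibacterial activity than a pH 8.0 stop. Lactoferricin itself tolerates heat, so the digest's potency may rest on other components.

Divide each sample, heating one part and bringing the other gradually to a stable pH 8.0 with 1 M NaOH. Match final pH and salt, and analyse log₂ MICs paired within each digest. A consistent loss of two or more dilution steps suggests heat damage. In that case, choose your time from the unheated series.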